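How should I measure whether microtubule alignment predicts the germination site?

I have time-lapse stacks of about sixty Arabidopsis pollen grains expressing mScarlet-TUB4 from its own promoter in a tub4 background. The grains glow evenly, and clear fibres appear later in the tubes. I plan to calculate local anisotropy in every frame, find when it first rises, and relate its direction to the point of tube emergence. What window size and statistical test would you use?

You need new movies before choosing either. Arabidopsis grains contain microtubule arrays that antibodies reveal but tagged tubulin largely misses, even with a native promoter in the matching mutant. Your anisotropy would rise when the reporter starts showing filaments, making organisation seem to follow germination. Stronger expression is unlikely to help, and EB1 fusions also fail here.

Transform wild-type plants with LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain. Check the domain's source first, since descriptions conflict. Take a moderately bright line with filaments in both grains and tubes to homozygosity, and confirm normal germination, tube growth and fertility.

Labs have had mixed results, so test your line against anti-β-tubulin staining of wild-type grains and tubes. Reject excess bundling, which could inflate anisotropy.

Start recording dry grains in a humid dish, then add germination medium with 0.5% agarose. Expect faint filaments around the vegetative nucleus and sperm cells within a couple of minutes. Measure alignment from there, remembering that MBD may favour some microtubules. Your existing movies remain a useful cross-check for tubes.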